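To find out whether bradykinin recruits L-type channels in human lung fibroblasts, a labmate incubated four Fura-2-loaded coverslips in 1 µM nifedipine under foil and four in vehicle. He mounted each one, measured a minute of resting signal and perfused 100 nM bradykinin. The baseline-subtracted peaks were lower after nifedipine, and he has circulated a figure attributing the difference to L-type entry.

His resting signal was measured after exposure, yet nifedipine alone may raise Ca²⁺ in these cells, inflating the baseline or draining stores. The evidence is slim, so he should check directly. First, he should depolarise with 50 mM KCl substituted for NaCl. No rise in bradykinin-responsive cells argues against L-type entry. He should then film fresh coverslips from two minutes before nifedipine through ten minutes of exposure, alongside vehicle. If the drug lifts the ratio, he should withdraw the claim and rely on depolarisation and an unrelated blocker, itself tested alone.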